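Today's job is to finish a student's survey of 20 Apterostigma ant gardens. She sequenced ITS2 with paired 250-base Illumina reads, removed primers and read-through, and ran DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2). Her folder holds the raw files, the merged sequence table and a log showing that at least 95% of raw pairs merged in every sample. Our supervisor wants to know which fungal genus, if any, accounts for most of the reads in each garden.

Can I use her table as it stands? These settings mislead when a particular fungus yields reads whose quality crashes partway through. Its pairs are then discarded during filtering or merging, and even the leading genus can disappear unless the tails are first cut off with a sliding window. For that to happen, though, a garden rich in that fungus has to lose a large share of its reads.

Her log rules that out. No sample lost more than one pair in twenty, counting from the raw files through merging. Even if every discarded pair came from one genus, there would be too few to conceal a dominant fungus. A rare taxon could still be missing, but I have not been asked for a full inventory.

I will therefore keep her processing and carry on as usual. I will remove chimeras with removeBimeraDenovo, assign taxonomy against UNITE, sum counts by genus and divide by each sample's total. The report will give each garden's top genus and its share of reads, noting any close calls.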